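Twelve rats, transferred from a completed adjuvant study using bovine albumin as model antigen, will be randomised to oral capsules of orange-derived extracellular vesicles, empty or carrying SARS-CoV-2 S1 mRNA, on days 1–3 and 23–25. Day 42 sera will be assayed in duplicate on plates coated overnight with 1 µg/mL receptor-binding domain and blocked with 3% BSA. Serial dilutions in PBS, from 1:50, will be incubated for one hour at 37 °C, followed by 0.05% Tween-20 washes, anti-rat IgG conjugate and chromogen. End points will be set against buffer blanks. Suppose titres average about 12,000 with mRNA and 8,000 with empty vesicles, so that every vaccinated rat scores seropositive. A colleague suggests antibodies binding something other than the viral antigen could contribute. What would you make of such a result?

What strikes me is the titre of 8,000 in rats that received no mRNA. Ordinary IgG stickiness or chance cross-reactivity could give signal at 1:50 or a few hundredfold dilution, especially against buffer blanks, but would rarely persist that far.

These rats, though, come from a study using bovine albumin as the antigen, and the plates are blocked with BSA. Their anti-albumin IgG should persist for months, and every well offers it a target. The PBS diluent contains no soluble BSA to compete, and Tween washes won't remove specifically bound antibody. Buffer blanks contain no serum, so they correct for none of this. That could easily account for titres in the thousands in both groups.

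Could I subtract the controls and credit the remaining 4,000 to vaccination? Randomisation balances prior immunity only on average, and anti-albumin titres can differ severalfold between rats. With about six per group, a 1.5-fold gap, less than one doubling dilution, could readily arise without any vaccine response.

I would read these titres as predominantly anti-BSA antibody binding the blocker. The seropositivity is no evidence of successful vaccination, since controls would score positive too, although a smaller real response could be hidden. I'd run the sera on BSA-blocked wells without receptor-binding domain, expecting much the same signal. Then I'd repeat the assay with a protein-free blocker and albumin-free reagents, avoiding milk and bovine serum, and set cut-offs from control and any pre-dose sera. Competition with soluble receptor-binding domain would confirm any remaining response.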